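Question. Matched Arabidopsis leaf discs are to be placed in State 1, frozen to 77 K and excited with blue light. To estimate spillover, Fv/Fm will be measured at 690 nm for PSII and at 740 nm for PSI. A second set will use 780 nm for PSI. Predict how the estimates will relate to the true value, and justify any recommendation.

Model answer. The design reads one constituent of a pigmented sample without separating it from the rest. Optical signals add, so the result reflects everything active at that wavelength. Thus bacteria that lighten a coloured medium can seem not to grow, because optical density sums fading colour and rising cloudiness.

Here each PSI channel also collects PSII fluorescence. Since Fv/Fm is about 0.8 for PSII and 0.2 for PSI, both estimates will be too high, and agreement between them would not show accuracy.

One might expect 780 nm to be clean, but in leaves PSII emission tapers more slowly than the PSI band. Fv/Fm traces a valley with its floor near 750 nm, and the chosen wavelengths lie on opposite slopes. I would first measure it every 10 nm from 730 to 780 nm and detect PSI at the floor. Using the Fm spectrum, I would fit the valley with a linear PSII tail to obtain the remaining share γ, then correct the ratio of the two channels' Fv/Fm values to (ratio − γ)/(1 − γ).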